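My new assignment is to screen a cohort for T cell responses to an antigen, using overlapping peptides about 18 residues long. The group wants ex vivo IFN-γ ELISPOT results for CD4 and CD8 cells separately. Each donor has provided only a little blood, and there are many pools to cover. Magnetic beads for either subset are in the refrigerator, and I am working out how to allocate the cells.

If I deplete two aliquots, I throw away usable CD8 cells. Left on Dynabeads, with no presenting cells added, they should roughly match CD4-depleted PBMCs. So I will pull out CD8 cells once and assay the remainder for CD4 responses, doubling my wells.

I need two doses per peptide: 3.3 µg/ml for CD8 cells and 0.33 µg/ml for CD4 cells. CD4 counts could fall to a third if I used the higher dose or reversed the selection. Little evidence supports those figures, so I will first titrate and compare with ordinary depletion in known responders.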